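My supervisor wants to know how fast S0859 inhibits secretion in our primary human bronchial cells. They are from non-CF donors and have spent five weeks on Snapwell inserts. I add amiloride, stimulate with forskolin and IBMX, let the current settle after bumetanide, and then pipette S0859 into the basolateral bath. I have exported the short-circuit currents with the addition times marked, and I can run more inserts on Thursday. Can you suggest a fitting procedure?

Spend Thursday on controls first. S0859 initially produces a small upward transient in these cells, so fitting from your marker would understate early inhibition and skew the time constant. Calcium-activated chloride channels are the likely source, although their role is not established.

Begin with your usual protocol, but put CFTRinh-172 in before stimulation. The transient persists, letting you measure its length and see where the trace finishes. If it looks just like vehicle, no correction is needed.

Next, find the lowest apical CaCCinh-A01 dose and shortest preincubation that abolish the transient. Make sure the forskolin response is preserved, because this compound can inhibit CFTR too. If both tests pass, include it in fresh runs and fit I(t) = I∞ + A·exp(−t/τ) after mixing, where I∞ is the final level and A is the amplitude.

If either test fails, leave it out and fit after the transient. Subtracting the baseline-corrected control is an approximate alternative, valid only when that control returns to baseline. Some preparations lose current to S0859 without CFTR, and subtraction would cancel that inhibition.

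Finally, shift the window later to confirm that your apparent τ is stable. If little decline remains to fit, report plateau inhibition alone.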